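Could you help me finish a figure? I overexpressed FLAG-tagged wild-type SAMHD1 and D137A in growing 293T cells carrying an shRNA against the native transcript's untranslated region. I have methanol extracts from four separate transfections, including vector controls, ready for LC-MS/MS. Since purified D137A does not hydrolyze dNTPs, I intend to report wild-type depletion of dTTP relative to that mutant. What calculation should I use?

Your dTTP values will arise from synthesis, consumption and hydrolysis inside cells, where an overexpressed allosteric mutant can retain activity that its purified form lacks. D137A will probably fall between vector and wild type, so using it as the baseline could understate depletion.

Calculate R = (vector − mutant) / (vector − wild type) for each transfection, where zero means no depletion and one matches wild type. For a true null, repeat the set with the catalytic mutant D207N at equal expression. Findings differ between groups, so check whether your D137A actually separates from D207N.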